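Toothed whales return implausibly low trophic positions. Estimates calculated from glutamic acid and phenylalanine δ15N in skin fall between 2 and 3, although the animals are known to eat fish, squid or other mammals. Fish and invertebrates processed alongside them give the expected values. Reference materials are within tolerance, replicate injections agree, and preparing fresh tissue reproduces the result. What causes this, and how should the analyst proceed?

The likeliest cause is the equation's trophic discrimination factor. It assumes that glutamic acid gains 7.6‰ relative to phenylalanine at every step, which suits invertebrates and fish. Enrichment in marine mammals is much smaller, probably because of protein-rich diets and urea excretion, and phenylalanine itself may become enriched. The checks already made leave little reason to rerun anything.

The analyst should try proline, which may be less sensitive to diet quality: TP = 1 + (Pro − Phe − 3.1)/4.5, with values in per mil. This can give plausible positions in killer whale skin, but its reliability varies and it can misrank species. First check it on the same species and tissue in animals of known diet, expecting one plus the diet-weighted mean prey position. Propagated uncertainty is about 1.5 levels at TP 4. Much of that is shared, so compare animals only within one population and tissue. For modest dietary differences, cluster profiles of several amino acids, labelling clusters from known diets.

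Without proline, give the whale's own step a separate factor: TP = 2 + (Glu − Phe − 3.4 − whale factor)/7.6, starting at 3 to 4.5‰ and propagating its uncertainty. Mammal eaters need a second reduced step. This adds only about half a level per step, so estimates often remain low. Enrichment may also be reduced in predatory fish lower in the chain.

Compare the whales with known local prey too. Similar phenylalanine with little gain in glutamic acid points to weak discrimination, while markedly higher phenylalanine suggests metabolic enrichment or feeding elsewhere. Lysine, if measured, provides a second baseline check.

If neither equation can be validated, base absolute positions on diet data and bulk δ15N. Report glutamic acid minus phenylalanine only as a cautious relative index, since it can miss occasional mammal eating.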